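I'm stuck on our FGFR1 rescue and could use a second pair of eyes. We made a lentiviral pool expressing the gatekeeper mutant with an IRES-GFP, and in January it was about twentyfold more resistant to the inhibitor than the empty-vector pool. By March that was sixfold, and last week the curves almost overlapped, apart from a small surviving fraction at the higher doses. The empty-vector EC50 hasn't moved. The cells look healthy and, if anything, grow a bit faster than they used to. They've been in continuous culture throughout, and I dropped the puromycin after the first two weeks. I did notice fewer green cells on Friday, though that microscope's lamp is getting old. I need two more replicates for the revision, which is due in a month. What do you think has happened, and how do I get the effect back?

Your pool has most likely been taken over by cells that express little or none of the mutant. Without puromycin, any cells spared the cost of FGFR1 overexpression could outgrow the rest, which fits the faster growth and fewer green cells. The small surviving fraction is probably your remaining expressers. Promoter silencing may be contributing too, while the steady empty-vector EC50 argues against a compound or assay problem.

Run the pool through a flow cytometer today, with parental cells as the negative control, to take the lamp out of the question. A small bright population beside a large negative one would confirm the loss. If most cells are still green, blot for FGFR1 and sequence the transgene, although IRES-driven GFP usually tracks the upstream gene well.

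The quickest fix is to thaw the earliest vials of both pools. Give them a day or two to recover, select at your original puromycin dose for five to seven days alongside an untransduced kill control, and check GFP again. Start a fresh transduction of both vectors this week as insurance, since it takes about two weeks and also gives you an independent pool. If you have no early vials, sort the GFP-positive cells from the current culture. Reselecting may also work, but if puromycin resistance has its own promoter, cells can survive without expressing FGFR1. Avoid enriching with the FGFR inhibitor, because that could select other resistance mechanisms and undermine the rescue.

Aim to run the two replicates from separate passages in weeks two and three, leaving week four spare. Freeze several vials as soon as the pools are around 90% green, keep them under selection, and remove puromycin only when plating the assay. Record the GFP percentage and save a pellet for an FGFR1 blot each time. Keep today's flow data too, as they document why the recent runs shouldn't be pooled with January's.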